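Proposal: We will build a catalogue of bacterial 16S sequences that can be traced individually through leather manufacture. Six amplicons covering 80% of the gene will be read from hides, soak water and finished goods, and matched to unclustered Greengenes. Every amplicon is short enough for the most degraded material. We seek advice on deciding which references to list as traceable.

Review: Fragmentation during tanning would be the usual objection, but the amplicon lengths already allow for it.

My concern is that a match on part of a record will be taken as a match to one record. Where many records are nearly alike, some agree at every position examined, and better data at those positions cannot part them. Here two bacteria differing only in the unread fifth would appear to be one, and a newcomer on finished leather could be reported as a survivor from the hide.

Such a panel uniquely identifies only about 40% of unclustered Greengenes sequences, even with perfect reads. V4 manages 21%, so the gain is real, but most entries remain unresolved. The applicants should amplify the entire database in silico, allowing about two mismatches per primer, and group entries by the bases actually read in all six regions. Only entries that amplify and have a group to themselves should be listed individually, and the rest should be listed as groups.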